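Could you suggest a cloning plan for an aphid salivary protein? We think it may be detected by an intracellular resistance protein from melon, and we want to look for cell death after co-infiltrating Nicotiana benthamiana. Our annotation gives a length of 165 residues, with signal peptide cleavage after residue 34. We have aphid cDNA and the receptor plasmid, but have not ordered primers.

Most people would clone residue 35 onward. However, such a long prediction may overshoot, and losing a few necessary residues can silence a strong response. Full length alone is also risky, because some effectors need their signal peptide removed.

Amplify the whole coding sequence, then derive versions beginning at residues 21, 26, 31 and 35, each with a start codon. Test all five in one vector, with and without the receptor. Any reproducible receptor-dependent death counts. This advice rests on sparse fungal evidence, so let the comparison show what suits your protein.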